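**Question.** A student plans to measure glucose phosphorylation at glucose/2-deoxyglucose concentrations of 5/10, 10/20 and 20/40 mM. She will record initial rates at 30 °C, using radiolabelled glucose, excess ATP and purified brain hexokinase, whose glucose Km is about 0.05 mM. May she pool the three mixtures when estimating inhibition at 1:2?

**Model answer.** Pooling assumes that the absolute supply is irrelevant, and a supply can seem irrelevant until it is strained. Cells depleted of the export protein SEC23A, for example, show little defect until cargo is plentiful. In cultured neurons, glucose tolerated alone can become inadequate with 2-deoxyglucose, so diluting a 1:2 mixture increases death. Possibly the transporters, with millimolar Km values, are unsaturated, or the glucose runs down.

Those routes need glucose to be scarce. Here there is no transporter, initial rates exclude depletion, and even 5 mM is a hundred times Km. In v = Vmax × G/(Km + G + Km × D/Ki), where G is glucose and D inhibitor, the lone Km contributes under 1% of the denominator. The ratio therefore sets the rate, and she may pool all three as planned.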